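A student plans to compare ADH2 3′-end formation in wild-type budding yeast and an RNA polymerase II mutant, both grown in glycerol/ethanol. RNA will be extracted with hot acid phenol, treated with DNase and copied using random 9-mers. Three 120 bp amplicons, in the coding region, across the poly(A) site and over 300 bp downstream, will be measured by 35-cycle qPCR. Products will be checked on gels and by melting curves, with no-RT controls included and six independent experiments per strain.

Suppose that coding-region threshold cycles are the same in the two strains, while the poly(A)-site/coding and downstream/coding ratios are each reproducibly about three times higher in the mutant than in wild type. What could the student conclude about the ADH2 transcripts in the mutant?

The three amplicons report different things. The coding amplicon measures ADH2 RNA overall, the amplicon spanning the poly(A) site requires RNA that has not been cleaved there, and the downstream amplicon requires transcription well beyond the site. Random priming allows all of these to be copied whether or not they are polyadenylated.

Unequal primer efficiencies could distort a ratio between different amplicons considerably, so the ratios should not be read as absolute percentages without calibration. Between strains, however, each primer pair is compared with itself, and its fixed bias cancels. Since the coding threshold cycles match, the result amounts to the other two products appearing about 1.6 cycles earlier in the mutant. If amplification were 1.8-fold per cycle instead of twofold, that shift would represent about 2.5-fold instead of threefold, leaving the interpretation intact. The 35-cycle run length does not matter, because thresholds are read before the plateau.

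Another possibility is that the signal comes from something other than extended ADH2 RNA. Residual DNA is addressed by DNase and the no-RT controls, and spurious products by the gels and melting curves. Random priming does not distinguish strands, but an antisense or neighbouring transcript would have to raise both amplicons similarly, against a strongly derepressed ADH2 gene. Readthrough is the more economical explanation.

The student can conclude that, with overall ADH2 RNA essentially unchanged, the mutant contains roughly three times the proportion of transcripts that remain uncleaved at the poly(A) site and extend downstream. This supports less efficient 3′-end formation with increased readthrough. These are steady-state measurements, so they do not give the absolute readthrough fraction, separate a cleavage defect from an additional termination defect, or formally exclude slower decay of the extended RNA.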